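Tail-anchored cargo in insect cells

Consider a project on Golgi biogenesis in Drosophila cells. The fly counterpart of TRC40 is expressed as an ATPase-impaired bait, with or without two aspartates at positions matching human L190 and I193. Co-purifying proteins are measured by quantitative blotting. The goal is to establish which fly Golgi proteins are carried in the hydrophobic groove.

A groove lined with new charges may still accept cargo. In human TRC40, these aspartates exclude ordinary clients, even those with alternative targeting routes, yet retain golgins bearing a central transmembrane histidine. Persistence alone therefore cannot establish binding elsewhere. First examine the fly transmembrane segments for such histidines. Next, build a bait with lysines at both positions, and divide each cargo signal by its bait signal. Relative to the original trap, cargo kept by aspartates but lost with lysines probably occupies the groove. The human pattern may not transfer, so check flagged cargo by replacing its histidine.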